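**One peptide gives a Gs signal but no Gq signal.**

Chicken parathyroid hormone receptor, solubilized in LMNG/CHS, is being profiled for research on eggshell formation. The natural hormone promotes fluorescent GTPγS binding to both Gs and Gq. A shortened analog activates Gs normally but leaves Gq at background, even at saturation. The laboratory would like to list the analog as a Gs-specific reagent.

The usual response is to repeat the assay with fresh protein and a positive control, then accept the result. This leaves the detergent untested. Even with CHS, micelles can abolish one ligand's coupling to one G protein while all the controls pass.

Change the environment instead. Divide a receptor batch, keeping half in detergent and moving half into 12% DMPC:CHAPSO bicelles at a ratio of 2.8:1. Assay both halves against Gs and Gq with buffer, saturating hormone and saturating analog. Stay well under the temperature that halves radioligand binding in 30 minutes. Judge each signal against the matching buffer control with Dunnett's test. Follow up with cAMP and IP1 measurements in cells expressing the full-length receptor.

List the analog as Gs-selective only if its Gq response is still missing in lipid and in cells. Should bicelles restore it, record the loss as dependent on assay environment. This behavior has not been surveyed widely, and the analog may well prove selective. Meanwhile, label the result "observed in LMNG/CHS, possibly due to the absent bilayer, lipid test pending."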